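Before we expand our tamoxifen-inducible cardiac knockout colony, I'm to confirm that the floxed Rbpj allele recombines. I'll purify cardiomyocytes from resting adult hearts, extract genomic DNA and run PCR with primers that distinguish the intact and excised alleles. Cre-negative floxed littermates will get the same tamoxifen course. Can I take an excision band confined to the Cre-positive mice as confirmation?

Resting hearts cause trouble when deletion is judged by T6709 staining, which can make undeleted controls look like knockouts. That varies by lab, so for staining I'd compare it with a total-RBPJ antibody on our own sections. But my readout is DNA, and no RBPJ antibody is involved. I'll run equal template amounts from both genotypes, with a water blank and known recombined DNA. If the controls behave and the correctly sized excision band appears only in Cre-positive mice, I'll record recombination as confirmed.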